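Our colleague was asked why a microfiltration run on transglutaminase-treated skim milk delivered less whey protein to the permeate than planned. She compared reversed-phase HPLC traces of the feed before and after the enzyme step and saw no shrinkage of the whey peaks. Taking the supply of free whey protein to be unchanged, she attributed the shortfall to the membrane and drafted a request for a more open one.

The request should wait, because the feed has not been shown to contain as much free whey protein as she assumes. This enzyme can deplete whey monomers while their peaks stay level or increase, probably through co-elution of cross-linked material. If the membrane retains that material, it could also inflate the retentate reading and make transmission look too low.

The deciding check is non-reducing SDS-PAGE of the feed at several enzyme doses, alongside milk protein standards and an equally heated control without enzyme. Progressively fainter whey monomer bands would mean that some protein was modified before it ever reached the membrane. Calibrated densitometry would show how much of the shortfall this could explain.

She should then recalculate transmission independently. That means bringing permeate and retentate to pH 4.6, filtering at 0.45 µm, and measuring Dumas nitrogen. Protein is nitrogen × 6.38 after allowance for non-protein nitrogen and dilution, and transmission is permeate concentration over retentate concentration. The filtrates also need a gel, since acid-soluble cross-linked products would be counted. The membrane may yet be responsible, but her traces cannot establish it.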